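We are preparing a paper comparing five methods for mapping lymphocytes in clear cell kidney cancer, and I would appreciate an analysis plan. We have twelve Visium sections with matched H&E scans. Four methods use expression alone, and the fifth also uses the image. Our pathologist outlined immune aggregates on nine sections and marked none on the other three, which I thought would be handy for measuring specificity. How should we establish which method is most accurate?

Begin by auditing the reference, because outlines can leave out whole dense aggregates and so penalize the methods that find them. If a fraction f of your supposed negatives is actually positive, a perfect detector's AUROC falls to about 1 − f/2. The blinded review in steps 3 to 6 matters most.

1. Regard all unmarked spots as unverified, including those on your three blank sections.
2. Run an image-only lymphocyte classifier, average its output within spots by pixel overlap, and display it beside the expression-only maps. Flag unmarked areas that are high in both.
3. For each method and section, nominate unmarked spots above the third quartile plus 1.5 interquartile ranges. Combine the nominations from all five methods.
4. Add a matching number of random other spots, plus outlined positives. Around 100 crops is a reasonable start for detecting a large omission.
5. Give shuffled, spot-sized crops to a second pathologist, withholding groups and predictions. Record low, middle, or high infiltration as 1, 2, or 3, having already agreed which grades count as positive.
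6. Test whether nominees outrank random spots with a one-sided rank-sum test. Higher grades comparable to the outlined positives indicate omissions, although nonsignificance does not establish equivalence. Grades like the random spots suggest false positives, possibly from RNA spreading from adjacent aggregates.
7. Rank the methods three times, using original labels, corrections to individually reviewed spots, and exclusion of disputed spots. Report the comparison as unresolved if the order changes.

If no second reader is available, identify the suspect sections and present the exclusion analysis. Never convert predictions into labels.

Your fifth method sees the same image as the reviewer, so their mistakes may coincide. Independent CD3 and CD20 staining would be stronger confirmation. Targeted review also misses aggregates that no method detects. Evidence on how often omissions occur is thin, so let the review of your own slides guide you.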